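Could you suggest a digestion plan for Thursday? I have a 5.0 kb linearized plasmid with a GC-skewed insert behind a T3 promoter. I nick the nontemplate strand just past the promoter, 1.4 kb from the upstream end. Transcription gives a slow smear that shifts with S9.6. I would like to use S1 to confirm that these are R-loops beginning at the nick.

Normally you would show that RNase H abolishes S1 cutting, but that criterion could make you reject real R-loops here. Your displaced strand has a loose end and may pair with itself. Digesting the RNA then strips the template of its protection without restoring its partner, and cutting increases.

Before Thursday, run a DNA folding prediction downstream of the nick and check that nicking is nearly complete. Titrate S1 until nicked, untranscribed plasmid is barely affected.

Then prepare sixteen reactions, with and without each of nicking, transcription, RNase H and S1. Above all, put both enzymes in at once. Nobody has established how long the gaps last, so any sequential digests need varied delays and a simultaneous comparison.

On a native gel, S1 alone should mostly clear your slow smear. With both enzymes, nicked and transcribed DNA should yield a sharp 1.4 kb band, locating the start at the nick. Hybrids of 0.1–0.2 kb put the other product at 3.4–3.5 kb. Much DNA will stay at 5.0 kb. Verify RNA removal separately by loss of your S9.6 shift.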